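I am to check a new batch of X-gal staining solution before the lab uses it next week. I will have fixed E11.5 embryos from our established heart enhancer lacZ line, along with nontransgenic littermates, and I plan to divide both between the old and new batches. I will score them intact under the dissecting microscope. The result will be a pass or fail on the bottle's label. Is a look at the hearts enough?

A heart enhancer scored by eye at E11.5 makes me think of the liver. Some enhancers listed as heart-specific are active there too, although the evidence goes no further than expert inspection and unquantified pictures of single embryos. If I were going to describe this line as inactive in liver, I would rescore that organ deliberately and section a few apparent negatives beside controls.

But all that comes out of this job is a verdict on a bottle. The embryos supply a tissue that I already know makes beta-galactosidase, and a working solution will turn that tissue blue whatever the enhancer does elsewhere. A blue liver in a transgenic embryo would not fail the batch, and an unstained one would not pass it.

What I need is a fair comparison, so I will keep fixation, temperature and staining time the same for both batches. The littermates will show me any background.

I will score the whole mounts as usual. If the new batch stains the hearts about as strongly as the old one and leaves the littermates clean, it passes.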